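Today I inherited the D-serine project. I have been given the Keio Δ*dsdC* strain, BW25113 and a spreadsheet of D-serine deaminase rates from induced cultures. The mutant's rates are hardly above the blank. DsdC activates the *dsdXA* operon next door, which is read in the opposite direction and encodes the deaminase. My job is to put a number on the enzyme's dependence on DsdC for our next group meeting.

I expected low rates, but I would also get them if the knockout had clipped the operon's promoter. More assays won't separate those explanations. So I'll start by looking up the primers that made this strain, placing their homology arms on the BW25113 genome and inspecting both strands between them with today's annotation. If *dsdXA* and its control sites are untouched, I can proceed. Otherwise, the spreadsheet describes a combined disruption. I would then need to delete only an internal piece of *dsdC*, verify the junctions by sequencing and collect fresh rates.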